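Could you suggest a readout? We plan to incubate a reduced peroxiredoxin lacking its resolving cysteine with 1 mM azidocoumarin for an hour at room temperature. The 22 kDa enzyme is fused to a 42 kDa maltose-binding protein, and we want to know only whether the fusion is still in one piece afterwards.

Reply: A reactive reagent meeting a sensitive molecule can make unplanned products, as when acid meant to remove a protecting group also strips bromine from an electron-rich ring. Indeed, millimolar azidocoumarin can modify your thiol within an hour without copper or alkyne, giving a sulfenamide (azide minus N₂) and a species at −32 Da. To mislead you, though, these would have to resemble a broken fusion. They shift the mass by a few hundred daltons at most, whereas separation removes tens of thousands.

Use ordinary reducing SDS-PAGE. Load about 2 µg on a 12% gel beside markers and starting material, and stain with Coomassie. Intact fusion should run near 64 kDa, and separated partners near 42 and 22 kDa.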